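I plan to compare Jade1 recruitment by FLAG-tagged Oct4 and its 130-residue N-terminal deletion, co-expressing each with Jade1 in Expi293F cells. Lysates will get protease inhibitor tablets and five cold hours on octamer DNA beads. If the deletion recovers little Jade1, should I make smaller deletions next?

First consider those five hours in crude extract. Unstable molecules keep breaking down during processing and end up underestimated. A drug metabolite can similarly go missing from plasma, probably decomposing during a long extraction. If your shortened Oct4 disappears, Jade1 has nothing to hold, and you could spend months mapping a contact that doesn't exist.

The evidence is sparse, but this construct can be selectively degraded on cold incubation, probably by proteasomes that tablets scarcely inhibit. Add fresh MG-132 at 20 µg/mL to all lysates and binding buffers, keeping the tablets. Check that whole-reaction FLAG signal lasts from start to finish. Switch to the dimer-binding MORE site, which favours Jade1 recruitment, and divide bound Jade1 by its own input, since full-length Oct4 can lower Jade1 levels.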